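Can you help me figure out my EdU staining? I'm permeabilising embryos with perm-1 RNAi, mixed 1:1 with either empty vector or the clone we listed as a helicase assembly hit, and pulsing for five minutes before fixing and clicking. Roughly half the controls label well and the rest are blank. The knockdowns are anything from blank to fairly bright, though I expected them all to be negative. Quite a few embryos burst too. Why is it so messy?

My best bet is uneven permeabilisation, since half your controls are blank. Embryos with an intact barrier exclude EdU, while fully permeable ones are fragile and burst. For now, a blank knockdown tells you nothing.

Add FM4-64 at about 5 µM to the pulse, note which embryos show membrane staining before fixation, and score only those. If dye-positive controls all label, you have your answer. Check any remaining blanks with DAPI, because very early embryos can spend most of five minutes in meiosis or mitosis. If they are in interphase, make fresh ascorbate and check your freeze-cracking.

To even things out, match cultures by OD and feed synchronised L4s for a fixed time, around 20 hours. To reduce bursting, dissect and pulse in about 0.7× egg salts or blastomere culture medium on polylysine, without coverslip pressure. If permeability stays patchy, inject the candidate dsRNA and feed perm-1 separately.

The bright knockdowns probably reflect partial depletion. Mixing weakens RNAi, and a little helicase supports plenty of incorporation, so even a real hit may only reduce the signal. Compare nuclear intensity in stage-matched, permeable embryos at fixed, unsaturated settings, with no-EdU and hydroxyurea controls to define negative. If EdU stays normal, sequence the clone and check depletion.

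Failed helicase activation also lowers EdU and can mimic failed assembly in screens scoring mitotic CMG. If that's how you found your hit, film tagged GINS just after meiosis II. It stays off the condensed chromosomes if assembly fails but persists there if activation fails.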